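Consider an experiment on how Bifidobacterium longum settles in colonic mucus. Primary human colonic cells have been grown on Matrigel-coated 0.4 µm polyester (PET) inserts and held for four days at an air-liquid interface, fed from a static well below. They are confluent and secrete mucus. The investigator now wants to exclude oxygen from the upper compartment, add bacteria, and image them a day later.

These healthy-looking sheets can disintegrate once anaerobic and colonized, while larger pores alone prevent confluence. Regrow them on 8 µm PET bearing an anchored collagen film.

Treat the membrane with plasma (5 minutes) and 5% 3-aminopropyltriethoxysilane (one hour), wash, apply 1% glutaraldehyde (30 minutes), and air-dry. Gel 200 µL of neutralized 1 mg/mL collagen I on it in a 12 mm mold (37 °C, 30 minutes). Dry at 40 °C for at least 5 hours, rinse, mount, disinfect, and coat with 1% Matrigel. Evidence is limited, so check each donor's coverage after full exposure.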